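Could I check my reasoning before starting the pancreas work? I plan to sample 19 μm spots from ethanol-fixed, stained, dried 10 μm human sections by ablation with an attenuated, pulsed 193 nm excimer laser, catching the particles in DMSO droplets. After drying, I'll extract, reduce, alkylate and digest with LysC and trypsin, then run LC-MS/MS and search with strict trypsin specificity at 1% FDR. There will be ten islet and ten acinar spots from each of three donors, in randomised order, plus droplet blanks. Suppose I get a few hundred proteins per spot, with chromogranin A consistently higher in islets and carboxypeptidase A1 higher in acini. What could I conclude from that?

Let's start with what the laser does. Peptide bonds absorb at 193 nm, so we could break backbones and create ends that a strict tryptic search misses. But a break only costs us the peptide spanning it, and ablation also ejects particles whose contents can survive largely intact. To mislead us, damage would have to remove chromogranin A selectively in acini and carboxypeptidase A1 selectively in islets. That is implausible under identical settings, and a few hundred identifications would show that plenty of searchable material survives.

Next, could we simply be collecting different amounts? Each spot is roughly three picolitres, about a cell or two, and protein-dense acini may yield more. But a loading difference pushes both markers the same way, whereas ours move oppositely. Neighbouring tissue or stray particles would mostly blur that contrast, and the blanks help us gauge background.

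So, with blanks low, we could conclude that the method recovers identifiable, region-specific protein from 19 μm spots and distinguishes endocrine from exocrine pancreas in these three donors. The markers point the way established biology predicts. We would be seeing mainly abundant proteins, so an undetected protein need not be absent, and a spot need not represent a single cell.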